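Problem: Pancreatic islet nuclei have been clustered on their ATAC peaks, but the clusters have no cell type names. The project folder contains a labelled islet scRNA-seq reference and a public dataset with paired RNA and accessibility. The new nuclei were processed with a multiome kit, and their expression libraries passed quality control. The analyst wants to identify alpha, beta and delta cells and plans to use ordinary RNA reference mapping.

Solution: Proceed with RNA mapping. Choosing between peaks and per-gene accessibility matters when labels must reach ATAC-only cells through a paired dataset. There, gene totals can lower error, probably because individual peaks are mostly undetected. These nuclei have their own usable RNA, so sparse peak counts never enter the prediction. Normalize their expression as for the reference, transfer labels over shared genes, and attach the labels to the ATAC profiles by barcode. Confirm the calls with GCG, INS and SST expression. The public paired dataset is unnecessary.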